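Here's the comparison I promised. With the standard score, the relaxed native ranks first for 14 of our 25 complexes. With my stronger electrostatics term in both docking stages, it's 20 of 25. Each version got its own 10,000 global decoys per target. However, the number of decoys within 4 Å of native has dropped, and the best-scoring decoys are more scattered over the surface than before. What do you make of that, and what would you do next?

I suspect the stronger term has made the search worse, so the native wins against weaker competition. Fewer near-native decoys and more scatter both point that way, although scoring could also have improved.

To separate the two, pool both decoy sets for each target, then repack and minimise every decoy and the native identically under each score. Refine the best wrong poses with local docking too. Even pooled, random starts can miss deeper false funnels, so both counts may be inflated. For fairly rigid targets, add competitors from low-resolution replica-exchange docking under each score, which lets partners unbind and try new sites, and refine them broadly and identically. If independent runs find the same funnels and your version still wins, the scoring gain is credible, though provisional.

Next, try standard low-resolution docking with your term only in refinement or final ranking, and test an intermediate weight. Judge prediction success by whether a near-native decoy reaches the top ten with the native excluded, and confirm it on fresh complexes, since 25 is a small set.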